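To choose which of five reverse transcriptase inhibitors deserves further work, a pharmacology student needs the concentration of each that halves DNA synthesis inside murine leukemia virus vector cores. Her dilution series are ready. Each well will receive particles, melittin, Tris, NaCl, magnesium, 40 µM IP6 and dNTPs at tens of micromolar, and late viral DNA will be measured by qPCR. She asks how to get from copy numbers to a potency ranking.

Her wells contain no ribonucleotides. Each reading is background B plus new DNA, so remaining activity equals (treated − B)/(untreated − B). Without millimolar ribonucleotides, these cores make little late DNA, the denominator approaches zero, and noise can decide the ranking.

She should add neutralized ATP or CTP to 6.7 mM throughout. GTP, UTP and surplus IP6 hold cores together but leave synthesis weak. Since the evidence comes from one buffer system, she should first verify that the addition raises untreated yield, then fit each curve and rank the concentrations giving half activity.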